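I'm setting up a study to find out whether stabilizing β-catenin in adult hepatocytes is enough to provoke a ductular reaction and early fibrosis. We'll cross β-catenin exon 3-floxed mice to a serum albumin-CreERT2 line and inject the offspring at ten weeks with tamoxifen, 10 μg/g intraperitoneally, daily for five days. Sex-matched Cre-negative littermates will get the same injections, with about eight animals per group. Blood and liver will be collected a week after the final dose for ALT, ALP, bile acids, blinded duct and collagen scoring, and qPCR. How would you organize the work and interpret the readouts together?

Attributing a duct response to hepatocytes requires that Cre spare the cholangiocytes. Constitutive Albumin-Cre reaches both through their shared fetal precursor, but yours is activated at ten weeks, when albumin expression is essentially confined to hepatocytes, so that attribution is sound.

Balance litters and sexes across collection days, and standardize fasting and collection time for bile acids. Take serum, fix the same lobe for keratin 19, Sirius red and glutamine synthetase, and freeze the rest. Expanded glutamine synthetase staining and raised Axin2 will show the extent of activation. Add Krt19, Col1a1, Acta2 and Timp1 to the qPCR, and analyze by mouse.

ALT reports hepatocyte injury, while ALP and bile acids indicate cholestasis. Raised fibrogenic transcripts without extra collagen suggest fibrogenesis is beginning, since a week allows little deposition. If both duct and collagen scores exceed those of the injected controls, hepatocyte β-catenin stabilization is sufficient to provoke a ductular reaction and early fibrosis, whether through signaling or the injury it causes.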